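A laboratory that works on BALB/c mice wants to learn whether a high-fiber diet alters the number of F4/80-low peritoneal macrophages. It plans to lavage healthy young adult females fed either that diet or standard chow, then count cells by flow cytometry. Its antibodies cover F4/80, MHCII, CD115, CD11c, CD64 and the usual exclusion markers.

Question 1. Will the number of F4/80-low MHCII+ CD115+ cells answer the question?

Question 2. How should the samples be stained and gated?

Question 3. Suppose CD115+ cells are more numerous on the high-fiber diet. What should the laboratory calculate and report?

Answer 1. That number could mislead. In resting young adult C57BL/6 mice, the CD11c+ part of this population contains both monocyte-derived macrophages and probable conventional dendritic cells (cDCs). A change in the latter could pass for a change in macrophages, while excluding all CD11c+ cells would throw real macrophages away. CD64 does not distinguish the two. Intracellular RELMα identifies the monocyte-derived cells, whose replenishment depends strongly on CCR2. This lineage evidence comes from C57BL/6 females, and the split is not established in BALB/c mice. The laboratory should therefore measure the fractions, name them by their markers and state the source of the interpretation.

Answer 2. The procedure has six steps.

1. Stain with a fixable viability dye and the surface antibodies.
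2. Fix and permeabilize the cells, then stain for RELMα. Include a fluorescence-minus-one control that omits this antibody.
3. Gate live cells, and exclude T cells, B cells, neutrophils and eosinophils.
4. Select F4/80-low MHCII+ cells, leaving the F4/80-high residents outside the gate.
5. Count the CD115+ CD11c− subset, which corresponds to macrophages, and the CD115− CD11c+ subset, which corresponds to cDCs.
6. Use the control to divide CD115+ CD11c+ cells into RELMα-positive and RELMα-negative fractions, and count each.

Answer 3. For every mouse, calculate two totals. The first is CD115+ CD11c− cells plus RELMα-positive double-positive cells, which is the macrophage total as defined in C57BL/6 mice. The second adds the RELMα-negative double-positive cells. These are likely to be cDCs in that strain, though some may be monocyte-derived cells that have yet to make RELMα.

Compare the diets using each total. If the increase holds both ways, it does not hinge on the lineage of the negative fraction. If it appears only in the second total, describe it in terms of that fraction and do not claim more macrophages. In either case, present the first total with the negative fraction listed beside it.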